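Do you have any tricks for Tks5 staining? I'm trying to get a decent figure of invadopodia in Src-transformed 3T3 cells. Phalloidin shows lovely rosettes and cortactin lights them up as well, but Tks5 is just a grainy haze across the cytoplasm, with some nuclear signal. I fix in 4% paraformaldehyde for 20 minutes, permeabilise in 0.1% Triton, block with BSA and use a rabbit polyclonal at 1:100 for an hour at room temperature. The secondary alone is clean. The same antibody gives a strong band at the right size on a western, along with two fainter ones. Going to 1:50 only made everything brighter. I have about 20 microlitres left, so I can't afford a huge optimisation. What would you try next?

My best bet is that the antibody's background is swamping the real signal, so I'd dilute it and incubate overnight. Your rosettes should contain plenty of Tks5, and a good western doesn't guarantee recognition of fixed protein.

Try three coverslips side by side, each inverted on a 30 µl drop on Parafilm in a humid box. This uses under 1 µl of antibody altogether.

1. To reduce nonspecific binding, block for an hour in 5% serum from the secondary's host, then stain at 1:300 overnight at 4 °C, with three 10 minute washes. Spin the diluted antibody first to remove grainy aggregates. Use this staining for all three.
2. In case the epitope is masked, shorten fixation to 10 minutes. If cytosolic haze is the main problem, including 0.1% Triton in the fixative can help.
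3. Try methanol at −20 °C for 5 minutes, which exposes different epitopes. Use cortactin to find the rosettes, as methanol ruins phalloidin staining.

Focus on the ventral surface, ideally by confocal, and include a Tks5-only stain before trusting any rings, since bright phalloidin can bleed through.

If none shows rosette enrichment, stop optimising. Get an antibody with published staining in Src-3T3 cells, or express low levels of GFP-tagged Tks5, which is fine for a localisation figure if labelled as such.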